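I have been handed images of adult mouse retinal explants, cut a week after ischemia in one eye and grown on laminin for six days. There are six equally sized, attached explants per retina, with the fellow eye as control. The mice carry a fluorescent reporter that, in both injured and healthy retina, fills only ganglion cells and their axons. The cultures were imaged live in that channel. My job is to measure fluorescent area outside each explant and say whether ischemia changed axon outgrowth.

A hasty result would overstate my certainty by treating every explant as an independent animal. Pieces from one retina vary widely, so I need to average them and compare eyes within each mouse.

Can I trust area itself? It misleads when ischemic explants are stained for βIII-tubulin. More Müller cells and astrocytes migrate out after ischemia, and some express that protein, so stained area can rise with no extra axons. In that case I would co-stain for the glial marker GFAP and count only GFAP-negative fibers crossing a line 200 µm from the edge.

My signal, though, comes from a reporter confined to ganglion cells even after injury. Glia may well have crawled onto the laminin, but they are dark in these images and add nothing to the measurement. Area will do the job, and I will measure it as requested.

1. I will code the files to hide which eye each came from, and confirm that they cover the whole circumference at matching exposure settings.
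2. I will outline each explant and exclude its body from the measurement.
3. I will subtract background, apply one threshold rule throughout, and remove obvious debris.
4. I will record the fluorescent area outside the outline. The pieces are equally sized, so these values are directly comparable.
5. I will average the six explants from each retina.
6. After decoding, I will subtract the fellow eye's mean from the ischemic eye's mean for each mouse, and report the average difference with its confidence interval.

If the ischemic side has more area, I can describe that as greater axon outgrowth in culture. Whether those axons would regenerate in the living mouse is a separate question.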